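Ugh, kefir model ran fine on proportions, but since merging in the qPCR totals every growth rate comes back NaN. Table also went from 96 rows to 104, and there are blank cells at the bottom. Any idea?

It sounds like an outer merge kept eight qPCR rows that have no match in your sequencing table. Their abundances are blank, and even one missing value in the regression can turn every coefficient into NaN.

Look at the sample IDs in those bottom eight rows. If they're standards, controls or empty spreadsheet lines, remove them from the qPCR file. If they're real samples, the names probably differ between files through case, stray spaces or leading zeros, and some of your original 96 will be missing totals too. Fix those names, since deleting the extra rows would leave the gaps. If any IDs repeat, collapse the qPCR replicates or reruns to one value per sample.

Then redo it as a left join onto the sequencing table. In pandas, use how="left", validate="one_to_one" and indicator=True, which will expose duplicates and unmatched samples. You want exactly 96 rows, each with a positive, numeric total. Sort by culture and time again before taking differences, because merging can reorder rows.

If NaNs persist, look for "Undetermined" in the qPCR column and zeros going into the log, especially if the new abundances bypass your pseudocount. Add that before converting to proportions and multiplying by totals. Where a sample really has no total, rerun its qPCR or drop it and use the longer interval between its neighbours.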